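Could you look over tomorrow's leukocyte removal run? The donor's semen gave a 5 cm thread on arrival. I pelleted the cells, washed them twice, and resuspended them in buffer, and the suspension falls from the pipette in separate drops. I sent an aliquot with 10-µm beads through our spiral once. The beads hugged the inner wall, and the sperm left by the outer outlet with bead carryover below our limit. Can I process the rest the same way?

Your cells are washed and in buffer, so the original thread length no longer matters. Trouble arises with unwashed, viscous semen, where gel-like material apparently survives dilution and drives large particles into the sperm outlet until a pass or two has conditioned the fluid. You have removed the seminal plasma, and your beads already focus correctly.

Go ahead with a single pass at your usual flow rate. Collect the outer fraction, make your routine sperm and leukocyte counts, and accept it if it meets your limit. No conditioning passes are needed.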